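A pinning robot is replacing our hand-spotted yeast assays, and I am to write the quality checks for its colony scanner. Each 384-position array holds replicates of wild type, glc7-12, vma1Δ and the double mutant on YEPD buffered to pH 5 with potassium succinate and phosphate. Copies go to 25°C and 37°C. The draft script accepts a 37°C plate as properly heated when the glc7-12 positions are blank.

That rule would reject good plates. Whether pinned or spotted, glc7-12 should grow at 37°C on this medium, which suppresses its temperature sensitivity. The nearly blank positions should belong to the double mutant. I will verify heating with an unbuffered YEPD companion plate, where glc7-12 should fail and wild type should grow. Suppression need not restore full colony size, so the script must use measured values. It will normalize sizes to wild type on each buffered plate, then compare the double mutant with the product of the two singles.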